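**Handout: borrowed numbers**

A hasty reader of a good sequencing control would conclude that every sample will do as well. But a culture-adapted avian reovirus yields a far larger share of viral reads than field isolates prepared identically, possibly because it reaches a higher titre. Sequencing budgeted from it leaves the isolates short.

Similarly, replication speeds taken from other species suggest that a slow-growing bacterium carries few partly copied chromosomes. Its own replication is probably slow as well, so DNA near the origin is more plentiful than predicted, and one inserted gene can look duplicated.

Each forecast imports a quantity from its source, and errs towards that source.

**Exercise.**

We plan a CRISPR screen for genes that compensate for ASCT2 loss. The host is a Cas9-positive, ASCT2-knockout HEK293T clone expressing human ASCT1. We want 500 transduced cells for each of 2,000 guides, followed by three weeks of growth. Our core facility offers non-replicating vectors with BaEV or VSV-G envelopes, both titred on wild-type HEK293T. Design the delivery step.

**Solution.** The wild-type cells are the flattering control, and their rate of entry is the imported quantity. For BaEV, that rate depends chiefly on the very protein we have deleted. Coverage would fall below the forecast, and guides lost by chance could be read as hits.

How far it falls has to be known separately. BaEV is described as using ASCT1 too, and fusion assays agree, but human ASCT1 alone allows only about 0.05–0.3% transduction at MOI 3, compared with over 75% for ASCT2. The million transduced cells we need would take 330 million to two billion starting cells. Extra sequencing can rescue a thinly read isolate, but cannot recover guides that never entered.

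Order the VSV-G version. Test a dilution series on the screening clone, select the dose giving about 30% transduction, and apply it to at least 3.4 million cells.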